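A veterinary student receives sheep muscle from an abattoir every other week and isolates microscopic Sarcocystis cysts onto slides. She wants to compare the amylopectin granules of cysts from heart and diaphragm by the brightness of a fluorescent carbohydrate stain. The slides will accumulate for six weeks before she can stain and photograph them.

**1. How should she preserve the slides, and why?**

She should start with a 30-minute fixation in 4% paraformaldehyde in phosphate-buffered saline (PBS), then refrigerate them in PBS at 4 °C. Alcohol is attractive because it retains soluble glycogen, but amylopectin resembles starch and does not dissolve in cold buffer. In the related parasite Toxoplasma, methanol fixation and storage at −20 °C reduce periodic acid–Schiff fluorescence.

**2. How would such dimming affect her conclusions?**

If every slide went into methanol, the brighter group would probably remain brighter, but fewer pixels would pass a set threshold and both would seem to hold less amylopectin. If only the heart slides did, handling could pass for a tissue difference. She must treat both alike.

**3. What should she verify herself?**

The evidence is qualitative and comes from Toxoplasma, so she should divide one Sarcocystis preparation between the two treatments, stain them together and image at one exposure. She should also compare brief and six-week storage in PBS, whose limit is unknown. Finally, amyloglucosidase digestion should remove most signal relative to buffer alone.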